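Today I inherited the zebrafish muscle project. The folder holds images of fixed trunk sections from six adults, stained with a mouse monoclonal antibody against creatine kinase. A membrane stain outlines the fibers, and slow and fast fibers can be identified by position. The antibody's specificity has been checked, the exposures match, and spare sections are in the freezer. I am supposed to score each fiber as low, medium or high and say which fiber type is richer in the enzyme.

What catches my attention is that a comparison between two very different fiber types rests on a single epitope. Their proteins are packed differently, and binding partners or fixation could conceal that site more in one type. The specificity check would not reveal this. More fish would only repeat the bias, and percentile bins would keep any wrong order. I don't know that it happens here, and there is little evidence on its frequency, so I will use the spare sections to find out.

First, I need an antibody from another host that recognizes the same isoforms, preferably at a different site. I will titrate both and co-stain sections from several fish. Sections receiving each antibody alone will show whether they compete, and exchanging fluorophores will expose channel effects.

Next, I will draw masks from the membrane stain, so that enzyme brightness cannot decide what gets measured. Each fiber gets two background-subtracted means, A and B.

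For fibers clearly above background, I will compute d = log2(A/median A) − log2(B/median B), with medians from the same field. Each field should include both types. I will plot d against fiber type and size, with confidence intervals based on fish. If the types sit one unit apart, the antibodies disagree twofold about their relative levels. A good overall correlation won't satisfy me, since the many fast fibers could hide a discordant slow minority.

Then I will score the fibers twice, cross-tabulate the scores and repeat the slow versus fast comparison. I will accept a difference if both antibodies point the same way and disagree by much less than that difference. Even then, I won't have shown linearity.

If they conflict, I will neither average them nor pick the brighter one. I will request mass spectrometry of separated fibers, treating transcript counts as indirect support. Meanwhile, my report will say "less intensely labeled," name the clone and explain that detection may account for the difference.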